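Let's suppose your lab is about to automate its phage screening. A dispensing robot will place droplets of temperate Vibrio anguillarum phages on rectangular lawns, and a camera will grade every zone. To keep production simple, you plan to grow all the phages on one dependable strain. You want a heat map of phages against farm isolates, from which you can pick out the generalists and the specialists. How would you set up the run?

I would begin by giving every phage two source wells. The robot will measure your lysate very precisely, but with these phages the strain that made the lysate can change the answer severalfold. Some stocks stay narrow, while others go from hitting a small corner of the panel to hitting most of it. No camera can show you the stock you never made.

So take each plaque-purified phage and grow it on your dependable strain and on another one. Do that even when their annotated restriction-modification systems look identical, because the stocks can still differ. Bring everything to the same titre, say 10^9 PFU/mL. Make the lawns with 0.3 mL of culture per 4 mL of 0.4% marine broth top agar, scaled to your plates. Dispense 10 μL drops on three lawns per isolate, and have the software call them clear, turbid or absent.

Leave room for dilutions, too. A strong drop can suppress a lawn without the phage multiplying, so unless you see plaques further down the series, you say "inhibition". And add lysate from each uninfected host. If that makes a zone as well, you can't simply give the phage the credit.

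Now, what if two stocks disagree? Sequence both, looking for mutations and stowaway phages. Clear out soluble inhibitors with a CsCl gradient, 1.3 to 1.6 g/mL, at 100,000 × g and 4 °C for 24 hours, and spot again at 10^9 PFU/mL. Then cross the hosts over and see whether the pattern flips.

A difference can outlast both sequencing and purification. When it does, my money is on something non-genetic that the host hands to the particles. Methylation is one suspect, though I'd also keep an eye out for a second phage or tail-like particle riding along in the band.

For this run, then, load two stocks per phage and give each its own row on the heat map.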